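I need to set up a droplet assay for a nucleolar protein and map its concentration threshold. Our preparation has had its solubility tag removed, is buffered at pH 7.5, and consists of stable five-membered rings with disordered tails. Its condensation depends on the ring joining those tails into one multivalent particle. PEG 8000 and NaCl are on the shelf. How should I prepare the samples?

A solubility tag could shift the threshold, but ours is gone.

The stable rings do remind me of proteins that aggregate under crowding, probably because assembly folds away the flexible regions they need for condensation. Those have to be dissociated with urea before their droplets appear. For that to apply, though, the assembled state must be the obstacle. Here oligomerization is what drives condensation, by presenting several tails at once, and splitting the rings would remove the very property I am meant to measure.

I'll use the protein as purified. I'll make a twofold dilution series, add PEG to 10% and NaCl to 100 mM as starting conditions, and read turbidity after five minutes. Images at fifteen minutes will show the lowest concentration that gives droplets.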